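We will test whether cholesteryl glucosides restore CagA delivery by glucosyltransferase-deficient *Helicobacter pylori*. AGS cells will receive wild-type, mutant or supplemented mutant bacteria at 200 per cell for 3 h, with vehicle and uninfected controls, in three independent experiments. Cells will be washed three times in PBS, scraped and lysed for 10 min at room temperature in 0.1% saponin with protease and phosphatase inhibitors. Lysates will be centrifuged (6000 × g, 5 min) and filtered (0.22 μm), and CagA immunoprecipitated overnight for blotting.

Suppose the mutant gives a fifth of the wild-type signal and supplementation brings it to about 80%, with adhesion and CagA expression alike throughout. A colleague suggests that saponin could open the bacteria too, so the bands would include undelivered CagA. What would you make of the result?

Saponin permeabilises membranes by complexing sterols, which is why it usually opens mammalian cells and spares bacteria. The objection deserves a hearing here because H. pylori takes up cholesterol, and these strains differ precisely in what they do with it. Adherent bacteria survive the PBS washes and hold much more CagA than they deliver, so even modest leakage could matter.

However, CagA is a large protein that would have to escape across two membranes and the cell wall, and brief exposure to 0.1% saponin generally leaves H. pylori intact and recoverable. The direction is also unfavourable to the objection. With equal adhesion and expression, uniform leakage would add a similar background to every infected sample and shrink the difference. The mutant carries unmodified cholesterol, the classic saponin target, so it has no obvious reason to leak less. To create this pattern, wild-type bacteria would have to leak about five times as much, with supplementation restoring that fragility. This is possible but unlikely.

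The handling could also affect recovery. Scraping will scarcely break bacteria, and centrifugation and filtration remove intact ones before the overnight incubation. Some delivered CagA is membrane-associated and may be lost in the pellet or on the filter, while the inhibitors limit degradation and dephosphorylation. These losses mainly reduce yield, and would have to differ severalfold between identically processed samples to explain the result.

The best reading is that loss of the glucosyltransferase impairs CagA delivery and that cholesteryl glucosides largely restore it. The 20% and 80% figures describe relative recovered CagA, and any shared background would make the true defect somewhat larger. Reprobing the immunoprecipitates for phosphotyrosine would answer the colleague cheaply, since host kinases phosphorylate CagA after delivery. The same pattern is expected there.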